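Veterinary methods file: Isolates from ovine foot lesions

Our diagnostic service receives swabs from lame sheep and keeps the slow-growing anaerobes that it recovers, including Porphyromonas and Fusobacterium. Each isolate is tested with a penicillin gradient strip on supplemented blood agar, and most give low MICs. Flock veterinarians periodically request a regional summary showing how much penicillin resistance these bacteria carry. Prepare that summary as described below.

1. Verify the susceptible results before describing resistance as rare. In fastidious anaerobes, strips can give penicillin MICs low enough to conceal resistance. The evidence is limited and may not transfer exactly to sheep isolates, so check locally.
2. Submit every susceptible isolate, or a random sample, for agar dilution along with the resistant ones. Sending only resistant cultures cannot expose false reassurance.
3. Specify doubling dilutions in Brucella agar with 5% sheep blood, hemin and vitamin K, about 100,000 colony-forming units per spot, control strains and 48 hours of anaerobic incubation. Use a shared breakpoint to keep the comparison fair.
4. Summarise the reference findings. With sampling, resistance equals p + (1 − p)q, where p is the confirmed strip-resistant proportion and q is the proportion of sampled susceptibles reclassified as resistant.
5. Divide the missed resistance, (1 − p)q, by that total, aiming for 3% at most. Only resistant isolates can be missed, so they form the denominator.
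6. Label any unverified strip percentage a probable underestimate, because veterinarians may base treatment on it.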